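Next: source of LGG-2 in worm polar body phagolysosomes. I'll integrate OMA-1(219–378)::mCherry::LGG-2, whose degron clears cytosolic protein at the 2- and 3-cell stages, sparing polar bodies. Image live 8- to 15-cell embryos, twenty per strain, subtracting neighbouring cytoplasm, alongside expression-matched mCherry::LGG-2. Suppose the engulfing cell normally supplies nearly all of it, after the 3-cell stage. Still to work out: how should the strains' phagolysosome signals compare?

Let's draw two pools of reporter, one inside the polar body and one in the cell that engulfs it. In the ordinary mCherry strain, both are fluorescent. In the degron strain, the polar body keeps its pool, while the embryo loses its own at the 2- and 3-cell stages. If the engulfing cell delivers LGG-2 after that, it has little fluorescent protein left to deliver.

Now suppose we got a dim phagolysosome for the wrong reason, despite matched expression. Working backwards, the degron might have stopped LGG-2 from reaching membranes, which expression matching wouldn't reveal. But LGG-2 is lipidated at its C-terminal glycine, and we are adding the degron at the far end of an N-terminal mCherry that both strains carry. It would have to nearly abolish targeting from there, which is unlikely. Normal puncta in one-cell embryos, before clearance, would be a convenient confirmation.

We could also imagine a bright phagolysosome that we wrongly credited to the polar body, because leftover or newly translated reporter had been concentrated there. Subtracting neighbouring cytoplasm wouldn't remove that. However, clearance precedes delivery, and we image only a few short cell cycles later. New mCherry takes roughly tens of minutes to mature, so rebuilding anything close to the maternal fluorescent pool is improbable. We might get a slightly raised floor, but hardly enough to erase the contrast.

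So we should expect the background-subtracted phagolysosome signal to be much lower in the degron strain, near background or faintly above it, while mCherry::LGG-2 shows clear accumulation. Any remainder would include the small share brought in by the protected polar body. Similar signals in the two strains would instead point to the polar body as the main source.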